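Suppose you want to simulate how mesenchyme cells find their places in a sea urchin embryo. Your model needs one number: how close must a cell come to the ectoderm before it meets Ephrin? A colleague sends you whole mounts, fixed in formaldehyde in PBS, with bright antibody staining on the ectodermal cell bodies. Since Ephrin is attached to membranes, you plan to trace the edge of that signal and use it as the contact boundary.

That boundary could be wrong by 15 micrometers. In life, these cells send actin-containing threads called cytonemes into the blastocoel, and those threads carry most of the Ephrin signal. They are just a tenth or two of a micrometer across. Formaldehyde in PBS or seawater loses them, and so does cold methanol. Would you notice? Probably not, because the right tissue still lights up.

So ask your colleague for new embryos, fixed for twenty minutes in PEM fixative. The letters stand for PIPES, EGTA and magnesium, and we think it works by removing calcium and steadying the cytoskeleton during crosslinking. Try 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM magnesium chloride, pH 6.8. Take off the seawater first, then add at least twenty volumes.

Those amounts are conventional starting values, so check with phalloidin that the threads survive. Now measure how far the Ephrin-positive ones extend, and give your model those distances. Remember that you have measured where contact is possible. Whether signaling requires cytonemes is another experiment.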